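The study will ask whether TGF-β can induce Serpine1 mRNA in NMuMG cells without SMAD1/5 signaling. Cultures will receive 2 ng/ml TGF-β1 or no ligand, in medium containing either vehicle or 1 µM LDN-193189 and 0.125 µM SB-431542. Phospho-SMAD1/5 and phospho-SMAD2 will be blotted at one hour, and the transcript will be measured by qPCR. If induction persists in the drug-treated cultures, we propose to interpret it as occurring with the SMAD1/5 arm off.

That interpretation would be unsafe with LDN-193189 as the sole inhibitor, since in NMuMG cells 1 µM fully blocks the SMAD1/5 response to BMP4 but incompletely blocks the response to TGF-β. Our treated cultures also contain 0.125 µM SB-431542. In this line and at this ligand concentration, the two together leave no detectable induced phospho-SMAD1/5, while SMAD2 phosphorylation is largely retained.

The design therefore needs no amendment. We will calculate fold induction against the matching ligand-free cultures, present the blots alongside, and treat the SMAD1/5 arm as off in the inhibitor group.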